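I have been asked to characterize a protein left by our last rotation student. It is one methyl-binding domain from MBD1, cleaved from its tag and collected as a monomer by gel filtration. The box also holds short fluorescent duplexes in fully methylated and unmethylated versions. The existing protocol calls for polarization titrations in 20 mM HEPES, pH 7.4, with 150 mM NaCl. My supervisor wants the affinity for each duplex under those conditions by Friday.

I should first consider whether this buffer could hide the methylation preference. That happens with GST fusions carrying three MBD1 domains in tandem, probably because the extra domains strengthen nonspecific attraction to DNA. Those constructs can need 300–400 mM NaCl to discriminate. My protein is a lone, untagged domain, and single domains already show some preference at 150 mM. I will follow the protocol as written.

1. I will spin the thawed protein and measure its concentration, since any error there carries into both affinities.
2. I will make a twofold dilution series from several micromolar downward, keeping the buffer identical in every well.
3. I will combine the series with each duplex at 10 nM final, in replicate. Buffer blanks will give me the background, and wells without protein will give me the polarization of free probe.
4. I will read after 15 minutes and again a little later to confirm equilibrium. I will also inspect total fluorescence in case binding changes the brightness of the dye.
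5. I will convert the readings to anisotropy and fit A = Afree + (Abound − Afree) × P/(Kd + P), where P is the protein concentration. If Kd comes out near the probe concentration, I will use the quadratic binding equation. If a curve stays well short of a plateau, I will report a lower bound on its Kd.
6. I will report both constants with their uncertainties, the buffer composition, and the unmethylated Kd divided by the methylated Kd.

Labs have not all seen the same salt behaviour with these proteins, so I will confirm the preference from my own pair of curves. That takes no additional plate. Nothing about this construct calls for a high-salt buffer, and I can book the instrument for tomorrow.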